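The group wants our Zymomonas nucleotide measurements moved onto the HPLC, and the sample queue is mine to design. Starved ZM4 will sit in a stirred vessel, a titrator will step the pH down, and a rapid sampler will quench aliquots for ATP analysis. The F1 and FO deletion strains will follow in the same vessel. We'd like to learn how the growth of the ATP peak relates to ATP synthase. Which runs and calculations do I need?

The routine calculation would take the F1 strain's peak change away from the wild type's and call the remainder synthase, but that presumes the mutant's other ATP production is intact. In starved ZM4, this deletion has no acid response and also a feeble fold response to glucose, which cells turn into ATP without the synthase. Switching to the FO strain won't rescue the arithmetic, since it responds to glucose and, for reasons unknown, to acid too.

A new detector changes none of that biology. The pattern is known for a particular starvation, so I'll match it: three hours, 30 °C, 100 mM potassium phosphate at pH 6.9, 2 mM magnesium sulfate.

The important addition is a side flask of each starved strain, pulsed with 5 mM glucose while the vessel gets acid. I'll convert the before and after peaks to absolute ATP per dry weight. A mutant whose increase and final level both fall short of wild type gets flagged as an impaired blank.

That makes six series per replicate, and I'm building the processing template without a mutant subtraction.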